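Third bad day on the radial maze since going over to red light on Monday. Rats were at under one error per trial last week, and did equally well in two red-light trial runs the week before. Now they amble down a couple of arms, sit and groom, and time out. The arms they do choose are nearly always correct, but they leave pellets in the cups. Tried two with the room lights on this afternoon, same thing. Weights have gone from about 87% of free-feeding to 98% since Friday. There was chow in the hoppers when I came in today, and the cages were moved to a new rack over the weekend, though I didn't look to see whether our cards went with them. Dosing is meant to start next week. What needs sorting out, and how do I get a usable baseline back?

The food restriction needs sorting out. Your rats are almost certainly being fed freely, probably because the restriction cards didn't follow them to the new rack. At 98% of free-feeding weight they have little reason to work for pellets. Their accurate choices suggest memory is fine, and the earlier red-light runs and today's lights-on test clear the lighting.

Check the cards today and speak to the animal care supervisor about what has been fed since Friday. If the cards are there, check the room feeding sheet and weekend instructions. Remove the chow, including any in the bedding, label every cage, and agree in writing who feeds them. An initialed daily log helps prevent both double feeding and missed meals. Confirm that water is flowing on the new rack while you are there.

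Return to the ration that brought them down originally, often around 10 to 15 g per adult rat daily, depending on size, sex and your approved protocol. Weigh daily and allow roughly seven to ten days to reach 85 to 90%, without fasting them to hurry it. Some of the gain is gut contents and will go quickly. If they are still growing, adjust the target accordingly.

Pause maze trials for a few days so they don't practice sitting and timing out. Once they promptly eat reward pellets in a holding cage, resume under red light, giving the ration 30 to 60 minutes after testing. If any rat still leaves pellets at target weight, try a fresh batch and have its teeth and general health checked.

Flag this week's sessions as a feeding deviation and exclude them from the baseline. Before dosing, require three to five consecutive days at stable weight, with under one error per trial, normal completion times and all pellets eaten. I would move dosing back a week now, with a second in reserve, because changing hunger could easily be mistaken for a drug effect.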